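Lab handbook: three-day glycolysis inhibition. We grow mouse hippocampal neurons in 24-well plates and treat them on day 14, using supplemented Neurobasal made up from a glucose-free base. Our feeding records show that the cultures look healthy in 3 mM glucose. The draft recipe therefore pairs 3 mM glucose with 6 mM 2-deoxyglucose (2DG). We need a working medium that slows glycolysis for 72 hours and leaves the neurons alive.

1. Start from 10 mM glucose with 20 mM 2DG. At this same 1:2 ratio, weaker mixtures tend to kill more neurons despite containing less inhibitor, possibly because too little glucose flux remains.
2. Test 10/20, 6/12 and 3/6 mM side by side. The trend rests on limited evidence, so find the boundary in our own cultures.
3. Run each glucose level alone, and with mannitol replacing 2DG, to reveal starvation and osmotic effects. Health in 3 mM glucose alone cannot show that 3 mM suffices once 2DG competes with it.
4. At 72 hours, divide propidium iodide-positive nuclei by Hoechst-positive nuclei. Compare each mixture with its mannitol control across independent preparations, since background death varies.
5. Follow a mixture with no excess death to 96 hours to establish a margin. If neurons die, raise glucose, because diluting both sugars is likely to make matters worse.
6. Confirm that this exact mixture lowers NADH/NAD+ after about two hours, since survival says nothing about inhibition.
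7. Repeat after changing density, volume, glial content or alternative fuels, which can alter glucose needs.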